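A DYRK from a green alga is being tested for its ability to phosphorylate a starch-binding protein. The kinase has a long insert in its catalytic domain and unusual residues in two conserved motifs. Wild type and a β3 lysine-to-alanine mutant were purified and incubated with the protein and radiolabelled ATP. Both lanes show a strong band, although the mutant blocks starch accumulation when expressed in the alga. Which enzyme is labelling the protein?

**Possible cause:** The mutant itself may be working. A divergent DYRK can keep half its activity or more without this lysine. Blocking a cellular response does not prove inactivity, since a half-active protein can interfere strongly while an inactive one does nothing.

**Remedy:** Select the negative control from a measured panel.

1. Add an activation-loop tyrosine-to-phenylalanine mutant, substitutions at atypical loop residues and a catalytic-aspartate mutant. Prepare a mock purification too.
2. Find linear conditions with a wild-type time course.
3. Assay equal amounts of every enzyme together, with enough replicates to resolve a twofold difference. Quantify one unsaturated exposure on a shared linear axis.
4. Calculate percentage activity as 100 × (mutant − mock) / (wild type − mock).
5. Adopt a soluble, intact mutant that reads near background.

If the other mutants lose the band while the lysine mutant keeps it, a contaminant shared by all preparations is unlikely. Evidence for this tolerance is narrow, so let the panel establish whether it applies to your enzyme.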